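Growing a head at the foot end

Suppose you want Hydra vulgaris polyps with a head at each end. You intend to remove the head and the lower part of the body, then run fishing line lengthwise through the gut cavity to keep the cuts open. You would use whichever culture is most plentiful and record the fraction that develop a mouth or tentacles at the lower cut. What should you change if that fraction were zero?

Look first at the strain, and use Basel. Cultures are not interchangeable when a wound has to become a head. In the transverse version of this experiment, 12 hours of impalement without head or foot gives ectopic oral structures in Basel and 105 but not in AEP. Wnt genes rise in all three, so measuring them will not locate the fault. An unfamiliar stock is assessed by running that transverse version beside Basel and counting ectopic tentacles on day four.

Look next at the cuts. Threading alone gives no aboral heads even in Basel, because the oral half must also come off afterward. The regenerating oral end probably suppresses the lower wound, although the new injury or the shorter fragment could be why the cut helps. With that cut included, expect a little over half of the animals to form a full or partial aboral head.

Set up the run with Basel polyps. Remove the head and aboral third, thread each animal lengthwise for 12 hours, and then cut off the oral half and let the remaining piece regenerate.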